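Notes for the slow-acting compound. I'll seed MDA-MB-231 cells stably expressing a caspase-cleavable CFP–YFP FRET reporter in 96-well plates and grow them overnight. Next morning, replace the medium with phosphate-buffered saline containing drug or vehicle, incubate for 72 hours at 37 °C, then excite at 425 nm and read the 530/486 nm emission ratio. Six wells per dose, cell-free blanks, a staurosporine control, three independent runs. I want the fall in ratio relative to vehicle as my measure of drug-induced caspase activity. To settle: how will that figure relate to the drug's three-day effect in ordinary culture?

Let's ask what the ratio responds to. It falls when CFP and YFP are separated, whatever triggered the cutting. It can also fall when dying cells acidify and quench YFP, or when other proteases attack the linker.

Now we picture a well with no drug. Its cells spend 72 hours without glucose, amino acids or serum. A few hours in PBS would be tolerable, but after three days we should expect most to be detached, dying or dead. Their reporter will have been cleaved, degraded or released to varying degrees. Dividing by vehicle cannot fix this, because the vehicle wells have lost the healthy baseline and much of the available range. Staurosporine may look little different from vehicle, and cell-free blanks won't reveal why.

We also lose the biology of interest. A slow drug often needs growth, division or protein synthesis to act, and starved cells do little of these.

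So our figure will have no dependable relation to the three-day effect in culture. Most likely it will be small or erratic and understate the drug. We should treat for 72 hours in complete, preferably phenol-red-free medium and read in that medium with matched blanks. If we switch to PBS just before reading, we must retain the floating apoptotic cells. A caspase inhibitor control and a parallel viability measurement would confirm what the fall means.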